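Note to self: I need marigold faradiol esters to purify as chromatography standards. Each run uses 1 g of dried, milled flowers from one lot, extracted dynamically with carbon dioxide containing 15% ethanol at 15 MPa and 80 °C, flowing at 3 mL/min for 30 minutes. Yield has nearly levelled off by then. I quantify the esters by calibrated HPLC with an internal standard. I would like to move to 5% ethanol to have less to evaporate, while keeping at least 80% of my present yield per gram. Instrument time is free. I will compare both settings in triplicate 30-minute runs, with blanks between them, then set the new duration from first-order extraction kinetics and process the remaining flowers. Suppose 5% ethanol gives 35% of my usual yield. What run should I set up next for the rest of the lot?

If my usual yield is close to everything extractable, recovering 35% in 30 minutes gives a first-order rate constant of about 0.014 per minute, and reaching 80% takes about 112 minutes. Time is free, but ethanol accumulates throughout. Taking the percentages as fractions of the pumped volume, that run delivers about 17 mL, against 13.5 mL now. I would be evaporating more to recover less.

How far can I trust those 112 minutes? Triplicates, blanks and an internal standard make noise or carryover unlikely explanations for so large a drop, and the flowers are all one lot. But the calculation has both solvents heading for the same plateau, and I have only seen the plateau at 15%. Carbon dioxide at 15 MPa and 80 °C has a fairly low density, so ethanol may determine how much ester is released from the plant material as well as how fast, although experimental findings on such plateau shifts are mixed. Repeating one time point cannot distinguish slow extraction from one levelling off at, say, half my usual yield. In that case, I would discard much of the lot's ester with the spent flowers.

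The favourable possibility is that solubility alone limits extraction, so ester emerges at a steady rate. I would then reach 80% in about 69 minutes, using just over 10 mL of ethanol. A time course at 5% could distinguish these cases, but would even that outcome change my choice?

At 15%, the curve is nearly flat by 30 minutes, so the last stretch adds solvent and little product. If extraction is roughly first order and 95% complete by then, stopping at 20 minutes keeps about 90% of my present yield with 9 mL of ethanol. That beats even the favourable case at 5% on both counts.

I am fairly confident of that ranking, though less sure of the exact recovery. I will stay at 15% ethanol and set up a 20-minute run, confirming by HPLC that the first gram clears 80% of my usual yield before processing the rest.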